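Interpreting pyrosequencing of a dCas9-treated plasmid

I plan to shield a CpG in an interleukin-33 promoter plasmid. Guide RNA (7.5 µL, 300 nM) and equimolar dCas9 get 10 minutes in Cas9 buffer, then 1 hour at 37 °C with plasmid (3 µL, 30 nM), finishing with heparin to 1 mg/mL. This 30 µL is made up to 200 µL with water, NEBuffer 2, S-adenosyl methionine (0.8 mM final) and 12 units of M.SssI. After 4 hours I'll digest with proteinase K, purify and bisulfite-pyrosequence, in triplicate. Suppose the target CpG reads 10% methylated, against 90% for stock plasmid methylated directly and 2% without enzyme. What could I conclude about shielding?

The comparison depends on M.SssI being equally active in both tubes, so it matters what the treated plasmid brings with it that the stock plasmid lacks.

The dCas9 and guide are each about 75 nM during binding and 11 nM after dilution. At that level, general inhibition by the protein or RNA is unlikely to remove most of the activity over four hours. The Cas9 buffer is diluted nearly sevenfold, and the pre-incubation ends before the enzyme arrives, so neither is a strong suspect.

Heparin is much more serious. Nothing removes it before methylation, so 1 mg/mL in 30 µL becomes 150 µg/mL in the final reaction. That is 30 µg of heparin against 90 fmol of plasmid, or roughly 0.3 µg if the plasmid is about 5 kb. Heparin is a polyanion that competes for the DNA-binding surfaces of proteins, which is why it strips loosely bound dCas9. At roughly a hundredfold excess by mass, it will probably sequester M.SssI too and suppress methylation across the whole plasmid. Your 90% control contains no heparin, and the 2% control only establishes the assay background. You could therefore get 10% even if dCas9 never bound the target.

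You could conclude that the treatment reduced methylation, but not that dCas9 shielded the site, and I would expect heparin inhibition to account for much of the drop. Omit the heparin, or remove it by a method that preserves the bound complex, and run a non-targeting guide through the identical procedure. A plasmid-plus-heparin reaction at 150 µg/mL will test the inhibition directly. Also sequence CpGs well outside the dCas9 footprint in the same samples. Shielding would be established if the target stays low while those distant CpGs, and the target in the non-targeting control, approach 90%.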